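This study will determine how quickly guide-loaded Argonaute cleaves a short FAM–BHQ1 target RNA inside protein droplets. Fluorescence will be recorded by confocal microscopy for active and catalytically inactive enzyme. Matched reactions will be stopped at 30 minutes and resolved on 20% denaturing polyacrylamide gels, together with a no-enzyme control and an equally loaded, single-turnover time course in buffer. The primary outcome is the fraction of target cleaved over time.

Each band's signal reflects both its amount and its brightness after electrophoresis. Because the run can remove most BHQ1 quenching, intact target may emit more than half as much per mole as product. We will therefore use no solution-derived or FRET-derived factor, as either could severely understate cleavage. The presumed cause is quencher modification, but evidence is limited, so we will calibrate under our own conditions.

Background-subtracted bands from the unstained buffer series will be fitted jointly, with a common k:

Product: P(t) = Pmax × (1 − exp(−kt))

Substrate: S(t) = C + (S0 − C) × exp(−kt)

The brightness ratio will be product signal gained over substrate signal lost, f = Pmax/(S0 − C). Fractions cleaved will be calculated as P/(P + f × S). After subtraction of the inactive control, each microscope trace will be scaled to pass through its 30-minute gel fraction.

We will accept the calibration if P + f × S shows no trend across the series and k is comparable to the rate from solution fluorescence in the same buffer.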